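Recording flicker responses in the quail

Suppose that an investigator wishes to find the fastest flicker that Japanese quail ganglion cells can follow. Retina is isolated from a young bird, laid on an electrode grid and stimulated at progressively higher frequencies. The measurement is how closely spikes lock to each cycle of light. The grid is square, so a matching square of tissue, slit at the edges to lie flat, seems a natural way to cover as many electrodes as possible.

Coverage matters less than the outline of the tissue. Bird retina is prone to spreading depression, in which a minor injury sets off depolarisation that advances a few millimetres each minute. Responses fail far from the original damage, and a failure late in the series could be mistaken for the cells' frequency limit.

In the chick, corners tend to start these waves even when magnesium is raised. The same precaution is plausible for quail, although it derives from practical experience with young chicks and its separate benefit has not been measured.

The investigator should therefore isolate the retina in oxygenated, high-magnesium Ringer under infrared light, noting where it folds during flattening. A disc or oval 2–3 mm wide is cut from a region that stayed flat, with no corners, slits or notches. A smaller disc is preferable to one containing a crease. Orientation is drawn on paper, and forceps marks are trimmed away smoothly after transfer.

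Returning periodically to a slow flash tests whether the tissue remains responsive. Any moving milky front should be traced to its source to guide the next dissection.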